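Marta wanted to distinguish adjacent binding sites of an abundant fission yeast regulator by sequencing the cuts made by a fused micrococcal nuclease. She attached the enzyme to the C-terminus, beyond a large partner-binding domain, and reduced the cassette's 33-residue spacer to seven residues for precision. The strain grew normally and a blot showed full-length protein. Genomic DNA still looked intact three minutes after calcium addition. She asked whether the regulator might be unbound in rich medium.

Cuts arise when a protein binds DNA and its tethered nuclease can also touch that DNA. An intact genomic band can mean that either condition failed, so Marta cannot conclude that the regulator is unbound. Growth and blotting say nothing about reach.

Her partner-binding domain may hold the C-terminus away from DNA, leaving seven residues too few to bridge the gap. Shortening was also an uncertain route to precision, since the position and flexibility of the terminus appear to matter more.

She should rebuild with the whole 33-residue spacer, including its triple FLAG and cloning residues. She should then digest both strains beside a free nuclear nuclease control, with and without calcium. By about 2.5 minutes, a working fusion of an abundant factor should give a smear while the control barely does. If she then needs a different cutting pattern, she should try the N-terminus.

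This advice rests on a few budding yeast proteins, and insufficient reach is an unproven explanation. The side-by-side gel will show whether the spacer matters for hers.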